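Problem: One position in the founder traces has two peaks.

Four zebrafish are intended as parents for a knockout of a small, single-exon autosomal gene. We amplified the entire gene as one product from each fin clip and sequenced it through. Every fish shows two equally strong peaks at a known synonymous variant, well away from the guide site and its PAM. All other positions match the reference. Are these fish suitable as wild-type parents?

These fish are suitable. A normal-looking trace is misleading when a deletion removes a primer site from one chromosome, leaving only the intact copy to be read. Where that is possible, founders need separate evidence of two copies.

Here, every fish shows two alleles within a product spanning the whole gene. Both chromosomes therefore amplified, and you have read an intact gene from each. The variant changes neither the protein nor the guide site. Score all four as wild type and proceed with mating and injection without another assay.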